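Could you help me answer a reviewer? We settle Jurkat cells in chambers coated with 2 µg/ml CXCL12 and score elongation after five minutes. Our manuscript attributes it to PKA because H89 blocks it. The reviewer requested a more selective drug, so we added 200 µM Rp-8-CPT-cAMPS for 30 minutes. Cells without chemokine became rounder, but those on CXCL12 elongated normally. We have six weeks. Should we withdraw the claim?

Hold off, because your antagonist may be losing to cAMP, with which it competes. CXCR4's coupling to Gi does not exclude this. In CEM T cells, CXCL12 produces a fast, partly calcium-dependent cAMP rise.

1. Give priority to coatings of 2, 1, 0.6 and 0.5 µg/ml, leaving your Rp treatment unchanged. Find a reduced dose that still clearly elongates vehicle cells, and see whether Rp works there. Score every treatment against its own chemokine-free chamber.

2. Record cAMP and PKA biosensors at ten-second intervals after adding soluble CXCL12. Include Rp at strong and weak stimulation. The competition argument comes mostly from drug effects in one line and needs checking in Jurkat.

3. On your original coating, compare cell-permeant Ht31 (20 µM, one hour) with its inactive control. It unanchors type II PKA regardless of cAMP.

Say that PKA contributes, showing both doses, if it activates before elongation and both inhibitors work as described. If elongation survives verified PKA suppression, withdraw the claim and consider what else H89 inhibits.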